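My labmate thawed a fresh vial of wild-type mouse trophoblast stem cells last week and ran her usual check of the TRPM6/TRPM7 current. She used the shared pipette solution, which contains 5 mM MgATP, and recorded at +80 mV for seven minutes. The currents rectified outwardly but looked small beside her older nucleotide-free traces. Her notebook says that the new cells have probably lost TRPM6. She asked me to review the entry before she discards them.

Discarding the cells now would blame the culture for something the pipette solution is expected to do. Healthy wild-type cells should keep only about 30% of their nucleotide-free current at 5 mM MgATP.

Her conclusion would make sense if TRPM6 conferred the complete insensitivity reported for overexpressed heteromers. At native levels, it just moves the IC50 from roughly 1.5 to 3.2 mM. The right benchmark is therefore her nucleotide-free amplitude divided by 1 + (5/3.2)^1.8, which is about 3.2. Cells lacking TRPM6 would keep nearer 10% of an already smaller current. Inhibition alone cannot show that the subunit is gone.

She should patch the new culture with 0 and 5 mM MgATP in alternation, match free Mg2+, and compare plateaus at around 400 seconds. Suppression by high internal Mg2+ would support the current's identity. A ratio near 0.3 would fit normal cells, while a much lower one would justify a full titration and a direct check of TRPM6 expression. For future routine checks, 1 mM should preserve about 90% of the signal.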